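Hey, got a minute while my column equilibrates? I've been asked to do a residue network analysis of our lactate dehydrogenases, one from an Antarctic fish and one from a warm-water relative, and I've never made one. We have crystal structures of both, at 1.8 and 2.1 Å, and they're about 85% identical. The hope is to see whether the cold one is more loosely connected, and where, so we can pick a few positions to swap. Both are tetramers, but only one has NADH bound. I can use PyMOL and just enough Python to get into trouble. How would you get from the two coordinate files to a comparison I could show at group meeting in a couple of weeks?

I'd build a contact network for each tetramer, subtract one from the other, and map the differences onto the structure. Two weeks is plenty. The main catch is NADH, since binding can tighten the site and shift the active-site loop, mimicking temperature adaptation.

- Prepare both biological tetramers in PyMOL, since the asymmetric unit may be something else. Remove waters, hydrogens and ligands, and keep one alternate conformation. Deleting NADH won't undo its effects, so flag residues within about 6 Å of it, plus the loop, in both proteins.
- Align the sequences for common numbering and keep positions modelled in both. Check for truncated side chains, which look like lost contacts.
- Use Biopython's NeighborSearch and NetworkX to join residues with any heavy atoms within 4.5 Å, skipping pairs one or two apart in the same chain. Save the number of atom contacts as a weight.
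- Calculate cold minus warm contacts per residue, averaged over subunits, with interface contacts counted separately. Trust differences that survive cutoffs of 4.0 and 5.0 Å and exceed the variation between crystallographically independent chains.
- Pick three to five substitutions beside reproducible contact losses, favouring interfaces and helices flanking the active site. Check their electron density, and avoid catalytic residues and crystal contacts.

If you'd rather avoid coding, the RING web server does the network building and labels hydrogen bonds and salt bridges. If either enzyme has a deposited structure in the matching ligand state, use that. Molecular dynamics addresses flexibility more directly, but is a longer project.

For group meeting, show the difference along the sequence, a coloured structure and your shortlist. Put the differences in the B-factor column and use PyMOL's spectrum command for the colouring. Expect nearly identical overall connectivity at 85% identity, with a few local changes to test by reciprocal swaps. Fields and Somero's 1998 paper on notothenioid LDHs is worth reading before you choose.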